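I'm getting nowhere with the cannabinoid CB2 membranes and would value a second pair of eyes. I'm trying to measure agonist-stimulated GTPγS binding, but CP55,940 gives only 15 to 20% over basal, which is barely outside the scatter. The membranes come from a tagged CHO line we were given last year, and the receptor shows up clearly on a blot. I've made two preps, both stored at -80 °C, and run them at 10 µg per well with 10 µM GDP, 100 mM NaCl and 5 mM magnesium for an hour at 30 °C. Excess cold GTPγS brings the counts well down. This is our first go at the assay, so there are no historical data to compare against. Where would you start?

I'd start by titrating GDP and membrane together. CB2 has considerable constitutive activity, so high basal binding may be hiding a decent response.

1. Optimise the window. Cross 1, 3, 10, 30 and 100 µM GDP with 2.5, 5 and 10 µg protein, with and without 1 µM CP55,940, using about 0.1 nM labelled GTPγS. Include 1 µM SR144528 in a few wells. A marked fall below basal indicates coupled, constitutively active receptor, in which case more GDP and 150 to 200 mM NaCl should help.

2. Check agonist delivery. CP55,940 sticks to plastic, so dilute fresh stock in low-binding tubes with 0.1% fatty-acid-free BSA.

3. Improve nucleotide access. Sealed vesicles can limit the signal, so try saponin at 10 to 30 µg/ml.

4. Question the receptor. A blot doesn't establish folding or coupling. If neither ligand does much, run a full concentration-response curve for inhibition of forskolin-stimulated cAMP in intact cells. A good response points towards the preps, so remake them cold with protease inhibitors, wash thoroughly and freeze single-use aliquots. A poor one calls for checking surface expression and the tag's position, then trying an earlier passage. A bulky C-terminal tag sits on the G protein side and can weaken signalling in some receptors even when antagonist binding is normal. If yours has one, compare it with untagged CB2 at similar expression.

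Around 50 to 100% over basal is a reasonable target. If optimisation stalls, run commercial CB2 membranes alongside yours to separate an assay problem from a material problem.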